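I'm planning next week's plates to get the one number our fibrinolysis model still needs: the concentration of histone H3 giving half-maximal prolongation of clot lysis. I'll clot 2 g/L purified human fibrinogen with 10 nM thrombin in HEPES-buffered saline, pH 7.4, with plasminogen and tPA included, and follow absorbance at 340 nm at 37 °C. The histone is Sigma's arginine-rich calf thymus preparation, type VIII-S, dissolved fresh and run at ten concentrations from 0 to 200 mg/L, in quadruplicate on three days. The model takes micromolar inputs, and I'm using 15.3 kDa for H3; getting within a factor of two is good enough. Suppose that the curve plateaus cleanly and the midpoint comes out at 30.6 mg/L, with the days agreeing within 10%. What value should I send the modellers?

Dividing 30.6 mg/L by 15.3 kDa gives 2.0 µM, provided the material I weigh is H3. The clean plateau means the midpoint is well defined, and 10% agreement is far inside my tolerance, but neither tells me what caused the effect.

What do my treated wells receive that the zero wells lack? Some of the powder will be water and counterions, though hardly enough for a twofold error. Histones can also change clot turbidity, but lysis timed relative to each well's own maximum largely allows for that. The harder problem is other protein. An arginine-rich thymus preparation is a histone fraction, and I cannot treat it as pure H3. It may contain substantial H4 and other histones, and I have no stated composition.

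Could my factor of two absorb that? H4 is about 11.3 kDa, so the average molecular mass would shift only modestly, and if all the histones were equally potent, 2 µM would do. But equal potency is just what I don't know. If H3 carries the activity and makes up less than half the powder, its midpoint is below 1 µM. If its companions carry most of the activity, the H3 midpoint could exceed 4 µM. Other histones can interact with fibrin and the lytic enzymes, so I cannot presume them inert. A gel would show composition without apportioning activity, and repeat days with the same bottle would reproduce any bias.

I am confident of 30.6 mg/L for this preparation, but its nominal 2 µM, though possibly close, is not established within twofold for H3. Since the plates are still being planned, I will add a titration of purified recombinant H3 of known protein concentration under the same conditions, and send the modellers that midpoint.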